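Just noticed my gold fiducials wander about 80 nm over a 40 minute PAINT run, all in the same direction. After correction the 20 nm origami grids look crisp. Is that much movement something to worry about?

No, 80 nm in 40 minutes is ordinary drift, usually from thermal settling or the stage relaxing. Fiducials moving together are what you want, and crisp 20 nm grids show that the correction is working.

That is only about 2 nm per minute, so blur within a frame is negligible. Keep several fiducials in each field and carry on. If you'd like less drift, warm the microscope up for an hour and let the mounted sample settle for 10 to 15 minutes.

I'd only investigate if you see sudden jumps, fiducials moving independently or a loss of focus, which lateral correction won't fix.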